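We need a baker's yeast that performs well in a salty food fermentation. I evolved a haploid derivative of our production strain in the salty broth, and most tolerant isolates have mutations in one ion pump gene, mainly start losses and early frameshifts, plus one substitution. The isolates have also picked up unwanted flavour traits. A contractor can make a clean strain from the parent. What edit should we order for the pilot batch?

Most people would order a full deletion, since the mutations appear to break the gene. That could buy you a strain less tolerant than its parent. Apparent nulls may keep some activity, and removing the gene can reverse their effect. Passing a lithium test or a pathway reporter assay would not rule this out.

Order a small panel first: one observed start loss, one observed frameshift and the substitution, each copied exactly into the parent's native locus. Have the contractor preserve everything else, and give the control any marker they leave behind. Add a deletion only as a comparator.

Spot tenfold dilutions of the panel, parent and evolved isolates on agar made from your selection broth, with and without the salt. Advance an allele that matches its evolved isolate, then confirm growth and flavour in the liquid fermentation before the pilot. If none matches, backcross to identify what else is needed.

Evidence for such reversals is limited, and the deletion may work well. Choose it only after it matches the rebuilt alleles under your conditions.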